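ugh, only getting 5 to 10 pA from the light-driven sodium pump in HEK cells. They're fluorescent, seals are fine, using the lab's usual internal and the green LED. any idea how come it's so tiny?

My first bet is too little sodium in the internal. The pump takes sodium from the cytoplasmic side, and standard internals often contain only 0 to 10 mM. Check the recipe, then try about 110 to 120 mM NaCl in place of the main potassium or caesium salt, matching pH and osmolarity. Allow three to five minutes after break-in and record at 0 to +40 mV.

If sodium is already high, or that doesn't help, try these in order:

- Look at where the fluorescence is. These pumps often get stuck inside mammalian cells, so pick cells with a clear rim at about 48 hours. If it's mostly internal, use a construct with Kir2.1 trafficking and ER export signals.
- Measure the light at the sample. Pumps move at most one ion per photocycle, so aim for roughly 10 to 20 mW/mm². If halving the intensity halves the current, you're short of light.
- Add 1 to 5 µM all-trans retinal overnight if you don't already, since the tag fluoresces even when the pump has no chromophore.

Tens of pA can be a respectable result for an unoptimised sodium pump. If yours stays small, patch trafficking-enhanced KR2 alongside it to separate a rig problem from a weak construct. Averaging 10 to 20 sweeps makes even 10 pA usable, provided untransfected cells show no light response.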